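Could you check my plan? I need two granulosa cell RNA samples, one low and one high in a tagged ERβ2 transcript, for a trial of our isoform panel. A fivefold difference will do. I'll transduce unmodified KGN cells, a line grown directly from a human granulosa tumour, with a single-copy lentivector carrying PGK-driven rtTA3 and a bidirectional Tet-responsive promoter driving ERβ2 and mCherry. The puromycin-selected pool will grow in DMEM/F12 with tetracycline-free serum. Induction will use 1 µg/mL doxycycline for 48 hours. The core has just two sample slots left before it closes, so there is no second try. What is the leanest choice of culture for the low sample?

I need only a fivefold gap, and a single-copy Tet-responsive cassette with rtTA3 should give tens to hundreds of times more transcript when induced. Doxycycline at 1 µg/mL should be near saturation, and some decay over 48 hours would still leave plenty. Two days also covers several half-lives of a typical mRNA, so slow KGN growth shouldn't hold back the high sample.

What could raise the baseline? The minimal promoter will leak a little, and some integrations will sit near enhancers, but a pool averages those sites and there is no large copy number multiplying the leak. The serum removes the usual source of accidental induction. These cells came directly from a tumour and are unmodified, so I have no reason to suspect a resident Tet transactivator or a need for doxycycline in routine culture.

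Partial silencing could shrink the response, since puromycin resistance doesn't guarantee inducibility. Still, if only a third of the cells responded fiftyfold while every cell leaked, I'd get about seventeenfold overall. Endogenous ERβ2 lacks the tag, and should be small beside induced expression even if the panel reads shared sequence. Doxycycline and ERβ2 may shift other genes, but that matters little in a technical trial.

Would parental cells buy me anything? They would give zero tagged transcript, but mean carrying a second culture, and they wouldn't rescue a failed induction. Splitting the selected pool costs one extra well and leaves ample margin, even with only two slots.

Use the same puromycin-selected pool without doxycycline as the low sample, plated and harvested alongside the induced well. I'm confident this will clear fivefold, and I would run the plan as written.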